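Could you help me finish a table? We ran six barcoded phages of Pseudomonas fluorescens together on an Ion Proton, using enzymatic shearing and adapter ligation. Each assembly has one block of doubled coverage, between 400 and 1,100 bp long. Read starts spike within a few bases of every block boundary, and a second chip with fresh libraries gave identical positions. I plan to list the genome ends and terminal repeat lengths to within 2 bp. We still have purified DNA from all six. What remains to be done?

That table could understate a repeat by dozens of bases while claiming an accuracy of two. Your spikes show where library fragments end. If DNA at a genome's tip is poorly recovered, the spike and the coverage boundary both move inward, and fresh libraries made the same way can reproduce the shift. In Ion Torrent fragment libraries, one end can be right while the other is about 75 bp short. I would therefore check all twelve ends.

1. For each phage, confirm that reads join the two contig ends. The assembler's cut point is arbitrary.
2. Calculate, base by base, the mean coverage of the following 100 bp divided by that of the preceding 100 bp. Look for a local maximum above 1.8 and then a minimum below 1/1.8. At both, one window must exceed 1.8 times that phage's mean coverage.
3. Take the strongest read-edge spike near each boundary as a provisional end.
4. Design two primers inside each repeat, each facing outward and sitting 150–250 bp from its provisional end.
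5. Sanger-sequence the purified virion DNA directly, reading well past the prediction. A PCR product would only show you its own end.
6. Find where the trace drops to about half height and shows an extra, untemplated A. The primer binds both repeat copies, and one template runs out while the other continues. The base before that A is the terminus.
7. Recompute each repeat length from its two confirmed ends.

If the table must go out first, label the positions approximate, say that either end could lie roughly 75 bp further out, and present the lengths as likely minimums. Drop the 2 bp margin. A close relative with verified ends may help you spot a shortfall.

Please don't simply add 75 bp. The evidence is narrow and the cause unknown, so your Proton libraries could be off by more, by less or not at all. The traces will tell you which.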